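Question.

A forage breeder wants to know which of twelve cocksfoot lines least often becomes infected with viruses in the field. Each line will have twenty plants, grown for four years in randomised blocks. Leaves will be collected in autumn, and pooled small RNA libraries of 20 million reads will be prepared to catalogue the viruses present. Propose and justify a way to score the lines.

Model answer.

The available data depend on how the host reacts to an event. Such readouts miss events that draw a different reaction. In fission yeast, for example, a nuclease scored by cell death looks inactive when it cuts near a dispensable chromosome end, because cells acquire a new end and live.

Here infection corresponds to the cut, and small RNA production to death. Scoring by reads could reward a thoroughly infected line that merely yields few viral fragments, perhaps through weak silencing.

Even a deep library can appear negative when most pooled plants are RT-PCR positive, so one line's strong signal cannot establish sensitivity for another. The breeder should retain individual extracts and use the libraries to list candidates. Every pool, including those without viral reads, should be tested for each candidate by RT-PCR, with controls and product sequencing. Plants in RT-PCR-positive pools are then tested separately, and each line is scored as positives out of twenty, with a binomial interval.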